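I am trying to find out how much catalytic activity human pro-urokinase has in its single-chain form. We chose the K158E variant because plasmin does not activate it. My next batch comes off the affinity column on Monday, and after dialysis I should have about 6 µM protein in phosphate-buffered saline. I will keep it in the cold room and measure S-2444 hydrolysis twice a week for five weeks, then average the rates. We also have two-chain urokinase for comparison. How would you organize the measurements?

Change the storage first. Although K158E resists plasmin, urokinase itself appears to cut after Glu158. Weeks in the cold can yield a percent or two of active enzyme, overwhelming an intrinsic activity of a few tenths of a percent. Your average would largely reflect the stock's age.

1. Add 10 mM benzamidine straight after dialysis, at pH 7.4.
2. Before every session, concentrate one aliquot while it is inhibited, then remove the benzamidine by size exclusion.
3. Assay at once at 37 °C with 100 nM protein and 50 µM substrate, including a blank and your two-chain enzyme. Discard the remainder.
4. Run reduced and unreduced gels. Bands near 36 and 24 kDa upon reduction signal activation.
5. Calculate the apparent active fraction, f = v / [kcat × E × S / (KM + S)], from the blank-corrected rate v, total enzyme E, substrate S and the standard's constants.

Evidence for mutant activation is limited, and month-long protection is unproven, so plot f from Monday onward. Replace the batch if it rises beyond replicate error. If fresh protein matches the blank, report an upper limit.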